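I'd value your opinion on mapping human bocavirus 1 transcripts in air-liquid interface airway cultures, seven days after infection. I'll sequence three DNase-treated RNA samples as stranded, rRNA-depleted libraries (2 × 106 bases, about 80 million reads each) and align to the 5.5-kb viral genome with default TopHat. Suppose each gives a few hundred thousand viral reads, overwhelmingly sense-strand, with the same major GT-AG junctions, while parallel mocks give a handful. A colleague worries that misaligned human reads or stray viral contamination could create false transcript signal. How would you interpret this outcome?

The scale of the signal sets the test for any artefact. Taking 300,000 viral reads out of 80 million gives roughly 0.4% of each library and, at 106 bases over 5.5 kb, an average depth near 6,000-fold. A handful of mock reads is some tens of thousands of times lower.

Human misalignment is conceivable because the reference contains only the virus. However, default TopHat permits only about two mismatches per read, which unrelated human sequence will almost never satisfy. The mocks contain essentially the same human RNA and measure this error directly. Infection might induce some host transcripts a thousandfold, but even that would leave a handful of reads far short of the observed total.

Stray viral material from reagents or neighbouring libraries should also reach the mocks, and would need to be tens of thousands of times more abundant in every infected sample to explain the result. Viral DNA surviving DNase is specific to infected cultures, so the mocks cannot exclude it. But replicative duplex DNA would give both strands, packaged genomes are mostly negative-sense, and neither would produce reproducible GT-AG splice junctions. It could contribute a little unspliced coverage, which matters only for faint antisense or intron-retention claims.

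The outcome is therefore good evidence of genuine bocavirus transcription and splicing, and the shared major junctions can be reported with confidence. The mock reads are negligible background, plausibly index misassignment or trace carry-over. Rare junctions and the linkage of distant exons into full-length isoforms would need separate confirmation, but the major map stands.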